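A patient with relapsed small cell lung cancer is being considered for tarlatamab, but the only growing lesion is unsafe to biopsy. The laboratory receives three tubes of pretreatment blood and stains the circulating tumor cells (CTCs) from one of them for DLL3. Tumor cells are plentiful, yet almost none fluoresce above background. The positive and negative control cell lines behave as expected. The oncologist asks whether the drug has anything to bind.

The usual approach is to trust the controls and report the target as absent. However, some diagnostic antibodies recognize DLL3's cytoplasmic tail, whereas tarlatamab binds its extracellular domain. Altered splicing can apparently disrupt the tail epitope in a tumor that still responds. Control lines reveal nothing about the patient's splicing, and scoring more cells only repeats the error. A sound assessment has five steps.

1. Compare the epitopes of the stain and the drug. Prefer an antibody matched to the drug's binding site, validated under your fixation conditions.
2. Enrich by depleting blood cells, and reserve material for RNA. Include DLL3-positive cells lacking both leukocyte and epithelial markers, since they may be most of the positives.
3. Set background with healthy donor blood, then divide DLL3-positive CTCs by all CTCs. The 25% cutoff is provisional and needs revalidation with any new antibody.
4. If abundant CTCs are negative with a tail antibody, stain another pretreatment aliquot for the extracellular domain, ideally without permeabilization. Amplify and sequence the transcript's tail-encoding region beside a control that stains positive. Total transcript counts cannot separate isoforms.
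5. Read the results together. Extracellular staining with altered tail splicing supports a false negative. Two negative stains with little transcript support low expression in the sampled cells.

While these checks are pending, report: "DLL3 cytoplasmic epitope not detected. The extracellular domain was not assessed, so tarlatamab binding is undetermined. Low expression and a splice variant retaining the binding site both remain possible."

A low score is still unfavorable on average. Evidence for the splicing explanation is thin, its frequency is unknown, and this follow-up is not clinically validated. Even a matched antibody can miss faint expression and says nothing of unsampled lesions. The tail stain alone should never exclude a patient from treatment.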